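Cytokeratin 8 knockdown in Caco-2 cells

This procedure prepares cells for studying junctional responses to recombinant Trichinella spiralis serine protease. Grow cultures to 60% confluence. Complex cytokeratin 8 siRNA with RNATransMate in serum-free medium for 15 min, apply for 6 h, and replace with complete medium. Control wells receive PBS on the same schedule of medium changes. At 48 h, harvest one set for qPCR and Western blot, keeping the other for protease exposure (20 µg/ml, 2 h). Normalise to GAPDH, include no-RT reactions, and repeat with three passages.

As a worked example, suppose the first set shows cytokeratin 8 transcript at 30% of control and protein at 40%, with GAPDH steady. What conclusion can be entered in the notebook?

The control wells received PBS, so the comparison includes any effect of the transfection reagent and of introducing an RNA duplex. For those to explain the result, a 6 h exposure would have to remove 70% of an abundant structural transcript two days later while sparing GAPDH. That is unlikely. General toxicity would affect both genes, whereas a fall in the intended transcript, with a smaller fall in its long-lived protein, is just what siRNA silencing should produce. The choice of control does not alter the finding that these cells contain less cytokeratin 8.

The notebook can read: "At 48 h, cytokeratin 8 siRNA treatment reduced transcript by about 70% and protein by about 60% relative to PBS-treated cells, normalised to GAPDH. Partial knockdown was achieved." Add the mean and spread for the three passages when complete.

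The parallel set can proceed to protease exposure at 20 µg/ml for 2 h. Attributing junctional changes to cytokeratin 8 is a separate claim, for which non-targeting siRNA is the appropriate comparator.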